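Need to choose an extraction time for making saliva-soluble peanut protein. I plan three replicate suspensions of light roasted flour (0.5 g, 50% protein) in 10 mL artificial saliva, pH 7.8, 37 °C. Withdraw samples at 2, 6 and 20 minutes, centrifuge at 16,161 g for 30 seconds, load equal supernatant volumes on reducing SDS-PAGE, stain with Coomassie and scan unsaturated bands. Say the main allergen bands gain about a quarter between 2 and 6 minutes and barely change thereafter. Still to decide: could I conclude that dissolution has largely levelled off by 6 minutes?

Yes, dissolution of the main allergens has largely levelled off by 6 minutes, so that is a reasonable extraction time under these conditions. Equal volumes and unsaturated bands make intensity a fair measure of each protein's relative concentration. The 2-minute sample holds about 80% of the plateau amount, and another 14 minutes beyond the 6-minute sample adds almost nothing.

Is 30 seconds enough to remove undissolved flour, which SDS would then solubilize and show as allergen? At about 16,000 g, even a 1 µm protein particle sinks at very roughly a millimetre or more per second, and most flour particles are much larger. They will pellet in a microcentrifuge tube, even allowing for acceleration time. To fake a plateau, the remaining fines would have to dominate the bands, which is unlikely beside the readily soluble protein in light roasted flour. The short spin also helps keep the sampling times sharp.

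I will use 6 minutes and describe the result as the plateau in saliva-soluble protein at pH 7.8 and 37 °C.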